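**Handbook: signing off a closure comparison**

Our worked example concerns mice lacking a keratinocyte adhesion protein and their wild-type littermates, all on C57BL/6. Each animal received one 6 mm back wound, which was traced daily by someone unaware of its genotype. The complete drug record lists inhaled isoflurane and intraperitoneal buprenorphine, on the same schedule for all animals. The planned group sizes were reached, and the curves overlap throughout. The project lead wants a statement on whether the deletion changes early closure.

1. **Read the drug record.** Bupivacaine injected at a wound can delay closure for days and erase a genotype difference, even when all animals receive it and finish healing on time. Overlap would then require a repeat without it. Labs disagree about this effect, so anyone using the drug should check against saline. These mice received no local anaesthetic, so proceed with the standard analysis.
2. **Normalise the tracings.** Divide each area by its day 0 value to obtain f(t), because starting sizes vary.
3. **Summarise each mouse.** Add [f(t) + f(t+1)]/2 across daily intervals, both for the whole course and for days 0–5. The early total captures delays that closure day misses.
4. **Compare genotypes.** Estimate mutant minus wild type with a confidence interval, which shows how large an effect remains plausible.
5. **Sign off.** If the interval excludes a meaningful difference, report that the deletion had no appreciable effect on early closure. Name the strain and drugs, since these define the conditions tested. No extra treatment arm is needed.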